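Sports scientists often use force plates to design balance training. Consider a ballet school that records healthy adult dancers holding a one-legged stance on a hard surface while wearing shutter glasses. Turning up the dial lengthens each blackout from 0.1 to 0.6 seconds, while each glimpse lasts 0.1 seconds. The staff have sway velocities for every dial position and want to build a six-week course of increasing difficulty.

Longer blackouts between fixed glimpses remove more vision but also slow the flicker, so dial position is not an ordered dose. Occlusion equals blackout duration divided by cycle duration, and frequency equals one divided by cycle duration in seconds. This dial runs from 50% at 5 Hz to 86% at 1.4 Hz. Healthy sway generally plateaus by about 50%, so weekly increases may add little challenge. Because dancers could respond differently, compare positions as categories in counterbalanced order, and build the progression from measured sway.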